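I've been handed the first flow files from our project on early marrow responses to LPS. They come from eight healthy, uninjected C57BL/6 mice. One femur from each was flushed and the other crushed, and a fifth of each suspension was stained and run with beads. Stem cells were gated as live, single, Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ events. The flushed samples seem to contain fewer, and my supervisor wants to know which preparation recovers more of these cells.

The main thing is to compare absolute yields within each mouse. For every femur I'll calculate (stem cell events ÷ bead events) × beads added ÷ 0.2, then take the crushed-to-flushed ratio for that animal.

Does the CD201 gate need changing? It would if these mice had been given LPS a few hours before harvest. The marker drops then, making stem cells seem to vanish, and I would count Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells with CD201 as a separate readout. But these animals were healthy and uninjected, and each pair of bones shares a donor. There is no inflammatory challenge to lower CD201 on one side of my comparison. The gate stays as it is.

I'll apply it uniformly to all sixteen files, make my normal checks of viability and bead counts, and summarize the log ratios with a mean and confidence interval. If the flushed femurs are consistently lower, I'll report that flushing recovers fewer of these cells and recommend crushing.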